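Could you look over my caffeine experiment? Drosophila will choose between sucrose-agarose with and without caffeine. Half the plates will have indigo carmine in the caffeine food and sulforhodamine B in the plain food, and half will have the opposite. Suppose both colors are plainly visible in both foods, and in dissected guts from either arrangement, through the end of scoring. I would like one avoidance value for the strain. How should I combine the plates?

Gut-color counts reflect which food the flies prefer, which dye they prefer, and whether each meal can still be seen. Swapping the dyes balances the second influence, provided the third causes no trouble.

That condition is in doubt with papaverine, since sucrose-agarose containing it appears to make indigo carmine less visible over time. A swap could then conceal feeding on the bitter food, which is why the default there is red papaverine food, blue plain food and separate sucrose-only plates for dye preference.

In the case you describe, both labels remain clear in food and gut until scoring is finished. Caffeine feeding is detectable in either arrangement, so the swap does its job, and fixing the colors would needlessly confound dye with food.

For each plate, convert colors to food identities and calculate (plain only − caffeine only)/(all flies that fed), counting mixed guts in the denominator. Take the mean within each dye arrangement, then average those two means with equal weight. Report that as the strain's caffeine avoidance.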